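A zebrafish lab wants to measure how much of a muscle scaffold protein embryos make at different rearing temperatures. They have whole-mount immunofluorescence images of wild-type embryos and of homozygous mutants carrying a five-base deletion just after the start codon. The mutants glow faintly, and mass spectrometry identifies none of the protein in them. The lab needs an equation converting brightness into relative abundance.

Brightness is background plus specific signal, so wild type gives W = B + P. An early frameshift may leave a fraction f, probably through downstream initiation, even when no peptides are identified. Thus the mutant gives M = B + fP.

Subtracting it yields (1 − f)P, which understates the protein. Limited evidence suggests f can approach 0.1, but these two measurements cannot determine it.

An independent, verified deletion lacking the transcript, stained alongside, supplies N = B. Therefore f = (M − N)/(W − N), using unsaturated means. Substitute any sample's brightness for M to obtain its relative abundance.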